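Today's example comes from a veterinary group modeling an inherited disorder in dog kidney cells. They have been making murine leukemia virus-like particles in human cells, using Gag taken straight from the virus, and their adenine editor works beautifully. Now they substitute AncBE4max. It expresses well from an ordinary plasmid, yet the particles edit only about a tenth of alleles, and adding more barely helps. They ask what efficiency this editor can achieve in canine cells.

That percentage begins with a ribosome in a producer cell, which must translate Gag before it reaches the editor. Gag's coding sequence can therefore limit the whole fusion. Meanwhile, helper Gag-Pol makes particles with or without cargo. Poorly filled particles could saturate uptake and give you a plateau, while a fast adenine editor may get by on very little.

So your first and most important step is to order the fusion's Gag with human-optimized codons and identical amino acids. Why human, for a dog experiment? The human cells do the translating.

Second, preserve the export signals, protease cleavage site, localization signals, tag and editor sequence. Leave the helper alone too.

Third, make old and new particles side by side. Give each 75 cm² flask 400 ng of envelope plasmid, 3,375 ng of helper, 1,125 ng of fusion and 4,400 ng of guide plasmid.

Fourth, quantify editor with a tag or Cas9 ELISA and capsid with a p30 ELISA. Estimate particles as 0.2 × p30 molecules / 1,800. This assumes that a fifth of p30 is in particles, at 1,800 copies each. Divide editor by p30 to tell fuller particles from more numerous ones.

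Fifth, run both dose curves, then compare a matched dose at several sites, pairing the results by site.

If cargo and editing both climb, you were short of editor. If cargo stays flat, check fusion expression and titrate fusion against helper. If only cargo climbs, investigate guide loading, cargo release, uracil repair and deaminase activity.

You might get about twice the cargo. Editing can improve severalfold at some sites, but usually expect less. The evidence is confined to one editor and few cell types, the precise mechanism is unsettled, and other limits may remain. Let your own canine measurements decide, and state the formulation beside every efficiency you report.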